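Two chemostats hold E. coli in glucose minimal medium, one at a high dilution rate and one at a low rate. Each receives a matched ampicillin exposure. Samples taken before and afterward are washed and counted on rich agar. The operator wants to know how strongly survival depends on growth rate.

A colony requires both survival and recovery on agar. If these have probabilities S and r, the plates report a protection of (S_slow/S_fast) × (r_slow/r_fast). Wall-damaged survivors of fast growth can die on rich agar while those of slow growth recover, so the second factor can reach several tens.

To avoid that loss, let washed cells recover in their vessel's minimal medium, with glucose and without drug. Prepare three or more tenfold series, extending to sterile wells, and wait until no further wells grow.

At λ viable cells per mL, a well holding vᵢ mL of original sample is empty with Poisson probability exp(−λvᵢ). If pᵢ of nᵢ wells grow, the log likelihood is Σ[pᵢ ln(1 − exp(−λvᵢ)) − (nᵢ − pᵢ)λvᵢ]. Setting its derivative to zero gives

Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ.

The solution is the most probable number. Survival is λ after treatment divided by λ before.

Evidence for the size of the bias is narrow, so estimate r for each chemostat by plating in parallel and dividing colonies per mL by λ. If r differs between vessels, compare them using λ.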